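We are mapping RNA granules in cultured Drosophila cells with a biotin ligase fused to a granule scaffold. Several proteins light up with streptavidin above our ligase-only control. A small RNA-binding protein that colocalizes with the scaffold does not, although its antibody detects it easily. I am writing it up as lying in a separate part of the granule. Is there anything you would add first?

Put the ligase on the RNA-binding protein and repeat the blot. Labeling depends on how readily a protein takes biotin as well as on its amount and position, so an immediate neighbor can stay blank.

Confirm granule localization, keep your control, and identify bands with antibodies. Strong, specific scaffold labeling supports proximity. If the new fusion and its untagged counterpart remain faint at the same time, you probably have a poor substrate carrying a working enzyme. If it labels itself well, examine tag placement and abundance. Failure in both directions would still not establish separation.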